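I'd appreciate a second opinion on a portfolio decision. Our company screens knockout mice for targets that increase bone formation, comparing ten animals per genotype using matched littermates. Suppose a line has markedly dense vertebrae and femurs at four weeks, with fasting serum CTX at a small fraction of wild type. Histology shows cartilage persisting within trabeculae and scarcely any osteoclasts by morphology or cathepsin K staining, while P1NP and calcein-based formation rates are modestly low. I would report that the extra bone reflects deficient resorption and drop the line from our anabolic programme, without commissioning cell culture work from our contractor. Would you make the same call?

The decision turns on whether increased formation could be contributing to the dense skeleton. Very low CTX indicates little resorption, and fasting samples with matched littermates limit the effects of feeding, age and background. Cartilage persisting within trabeculae provides independent evidence, because calcified cartilage from the growth plate is normally removed as that bone is remodelled. Together with the scarcity of osteoclasts, this is the characteristic picture of osteopetrosis.

Loss of cathepsin K expression alone could make osteoclasts seem absent, but they are also missing by morphology. A hidden anabolic effect deserves more thought, since reduced resorption lowers formation through coupling and might mask some osteoblast stimulation. However, both P1NP and calcein measurements are low, so neither the systemic nor the local measure gives a reason to pursue that possibility. Four weeks is young, but rapid growth makes failed resorption especially visible, and ten animals per genotype is adequate for such large, concordant differences.

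Cell culture could show whether the defect lies in osteoclast precursors or in the cells supplying signals such as RANKL. Precursors might even differentiate normally in a dish when given those signals. Either result would still leave deficient resorption as the explanation in the animal, so the work would not change the portfolio decision, and the proposed report makes no claim about which cell is responsible.

The same call is justified with high confidence: report the extra bone as a consequence of deficient resorption and drop the line from the anabolic programme without commissioning cultures.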